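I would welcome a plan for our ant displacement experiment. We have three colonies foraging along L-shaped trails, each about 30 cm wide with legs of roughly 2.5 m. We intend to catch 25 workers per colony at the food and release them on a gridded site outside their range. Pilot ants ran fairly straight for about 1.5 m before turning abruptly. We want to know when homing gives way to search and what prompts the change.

Above all, keep recording after that turn. Treating it as search onset could lose an entire homing segment, because ants from bent routes can switch legs without pheromone or familiar views. Your short runs do not exclude this. Switching can occur at around 40–80% of the distance to the bend, so rely on bearings.

1. Survey each leg's inbound bearing, length and width. Its tolerance is ±arctan(half-width/length), about ±3.4° here. Map the route onto the grid, placing capture at release, to locate the fictive bend and nest.

2. Film for five minutes. Start a new segment at each turn greater than 60° sustained for at least 20 cm, and measure its heading from there.

3. Apply a Rayleigh test to each successive segment across ants: Z = nr², where n counts ants and r is mean resultant length. Uniformity fits search, though small samples can conceal a direction.

4. Where segments are directed, compare the mean's 95% confidence interval with the bearings of each leg, the bend, the nest and the release point. A next-leg match supports retracing, and a return towards release suggests backtracking. Report anything unmatched as unexplained.

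5. From each turning point, compute the nest bearing as atan2(eastward offset, northward offset), and compare it with the observed heading in a paired circular test. Early turns help, since nest and inner-leg bearings are identical at the bend.

6. Run two controls before displacement. Give some ants from the food 20 seconds at the bend, providing its cues without the walk. Have others walk the first half of the outer leg twice, providing distance without those cues. Switching only in the latter implicates path-integration state, the ant's running estimate of position.

If a track ends at the turn, call it a reorientation of unknown function. The evidence comes from a single species, so examine your colonies individually. Even clear switching would leave multiple vector memories an inference.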